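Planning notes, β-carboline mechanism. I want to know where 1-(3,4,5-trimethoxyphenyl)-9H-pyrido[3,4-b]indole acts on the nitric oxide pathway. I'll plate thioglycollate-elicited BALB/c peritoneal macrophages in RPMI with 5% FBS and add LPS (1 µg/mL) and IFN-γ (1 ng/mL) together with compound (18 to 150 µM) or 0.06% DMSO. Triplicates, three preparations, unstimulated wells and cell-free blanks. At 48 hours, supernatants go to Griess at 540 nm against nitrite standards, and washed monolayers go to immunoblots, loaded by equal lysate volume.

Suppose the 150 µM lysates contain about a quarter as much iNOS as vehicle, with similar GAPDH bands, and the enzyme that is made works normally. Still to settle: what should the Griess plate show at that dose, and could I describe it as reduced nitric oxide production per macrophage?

The Griess plate should show much less nitrite at 150 µM, roughly a quarter of the stimulated vehicle value after background subtraction, and I can describe that as reduced nitric oxide production per macrophage, averaged over the well.

Nearly all the nitric oxide from these stimulated cells comes from iNOS, and a fairly consistent share ends up as nitrite in the medium. With normally working enzyme and adequate arginine, output should broadly follow the amount of protein. For illustration, if vehicle wells reach 40 µM nitrite, treated wells should be around 10 µM, with unstimulated wells near the blank. The match need not be exact, because nitrite accumulates over 48 hours while the blot captures only the endpoint.

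Could 150 µM simply be killing or detaching the cells? To explain a fourfold fall, it would have to remove about three quarters of them. I am washing the monolayers and loading equal lysate volumes, so a loss that large would pull GAPDH down along with iNOS. Loading equal protein could have hidden it, but here similar GAPDH bands mean that similar amounts of cellular material remain in each well. These macrophages also barely divide, so differences in proliferation are no explanation. A small loss that the blot might miss would be far short of what is needed.

For the analysis, I'll subtract the cell-free blanks, convert absorbance to nitrite using the standards, average the triplicates and express each preparation relative to its own vehicle control, giving three independent values.

On mechanism, the result places the effect at the amount of iNOS protein, through reduced synthesis or faster degradation. If the plate reads as predicted, the wording will be: "At 150 µM, the compound reduced nitric oxide production per macrophage, measured as nitrite, in line with an approximately 75% reduction in iNOS protein."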